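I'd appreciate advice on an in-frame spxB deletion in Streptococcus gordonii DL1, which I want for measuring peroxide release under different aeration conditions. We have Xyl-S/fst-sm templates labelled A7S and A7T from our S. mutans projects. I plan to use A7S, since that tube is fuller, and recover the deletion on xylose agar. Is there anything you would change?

At spxB in DL1, XylR(A7S) gives essentially no selection, whereas XylR(A7T) reduces colony counts about a thousandfold. Their equally strong performance in S. mutans hides this difference, and your plan would leave the deletion buried among unedited colonies.

Use the A7T template, known as IFDC4. After inserting it, sequence the whole cassette to confirm the allele and catch any unplanned mutations. This combination of cassette, strain and locus is proven, so you can skip comparing alleles. Transform the verified intermediate with your deletion fragment and select on 1% (wt/vol) xylose.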